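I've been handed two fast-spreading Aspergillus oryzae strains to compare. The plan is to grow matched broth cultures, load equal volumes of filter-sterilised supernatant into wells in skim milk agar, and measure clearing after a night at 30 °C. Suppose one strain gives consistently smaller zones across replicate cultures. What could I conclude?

Clear zones from a vigorous mould make me ask whether the source could cover its own signal. That requires something that expands while the signal develops. An A. oryzae colony does just this, growing across digested agar until a strong secretor can look weak, which is why such plates get a cold hold before scoring.

But my wells will contain sterile filtrate. With no hyphae or conidia on the plate, each well's edge stays where I cut it, and all the clearing remains visible. Spreading speed can't hide anything.

Smaller zones would therefore be rough evidence of less milk-clearing activity in that strain's broth under these conditions. I'll incubate overnight at 30 °C and measure straight away.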